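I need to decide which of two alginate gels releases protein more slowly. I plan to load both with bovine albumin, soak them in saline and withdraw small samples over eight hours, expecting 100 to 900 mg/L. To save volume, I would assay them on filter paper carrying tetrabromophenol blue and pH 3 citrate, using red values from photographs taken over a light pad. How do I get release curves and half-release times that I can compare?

Change the spots to pH 4 before collecting anything. Your half-release times depend on resolving modest concentration changes, and for albumin in saline the pH 4 calibration is two to three times steeper than the pH 3 one. Accept the slightly poorer linear fit, since a shallow response could bury the difference between your gels.

Deposit 250 mM citrate at pH 4 and 5–10 mM dye separately, then dry the paper. Stronger citrate would cost you slope. Photograph saline standards from 0 to 1000 mg/L with every set of samples.

Soak an unloaded gel of each type too, and test its bath with and without added albumin, because samples that pick up buffer can read falsely high. If those read high, strengthen the citrate or lower the pH and retest.

At each time, calculate the released mass as concentration × bath volume, plus the mass removed in earlier samples. Divide by the loaded mass and interpolate the time to 50%. Repeat with replicate gels, and choose the formulation whose half-release time is consistently longer.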